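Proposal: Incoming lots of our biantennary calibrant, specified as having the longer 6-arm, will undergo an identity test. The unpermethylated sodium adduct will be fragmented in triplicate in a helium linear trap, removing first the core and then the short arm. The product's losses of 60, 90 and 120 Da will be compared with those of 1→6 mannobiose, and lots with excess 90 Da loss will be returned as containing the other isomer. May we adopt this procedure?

Review: The acceptance limit comes from a simple model compound, but is applied to a species generated inside the instrument. This assumes that the way a species is generated leaves no mark on its behaviour. Where that assumption fails, every sample is displaced in the same direction, and good agreement among repeats makes the false defect convincing.

In a correct lot, your second cleavage takes the 3-arm from a 3,6-branched mannose, something mannobiose never undergoes. The resulting ion gives about 4:6:1, against about 5:3.5:1 for an unbranched 1→6 linkage. Why it does so is unknown. Subtracting your reference would leave roughly 30% of the cross-ring signal looking like 1→3, and we would return pure material.

Please revise before adoption. Specify 4 : 6±1 : 1±0.5 for this order, and state that a leading 90 Da loss is expected. Verify that window on our trap with an authenticated lot, since the evidence for it is narrow. Identify the 1→3 isomer only when the 90 Da loss is at least fivefold above each of the others, and flag intermediate values as possible mixtures. A pass won't exclude a minor isomer. Finally, add an acquisition from the intact glycan with the core removed last, in which a correct lot should move to about 5:3.5:1.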